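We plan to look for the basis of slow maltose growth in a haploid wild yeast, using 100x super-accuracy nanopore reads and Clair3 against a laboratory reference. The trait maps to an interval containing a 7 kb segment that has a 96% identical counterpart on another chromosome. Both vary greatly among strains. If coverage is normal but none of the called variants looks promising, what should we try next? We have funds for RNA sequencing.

Part of your interval has a close relative elsewhere, and both may be some way from their reference versions. Under those conditions, similarity becomes an unreliable guide to where a read belongs. Reads from separate loci get stacked together, the real base at one is contradicted by bases from the other, and a caller looking for one allele can stay silent.

This can happen in bacterial nanopore data. In your yeast it is a suspicion, but the ingredients are there: reads from the other chromosome could conceal a coding change, while reciprocal misplacement keeps coverage flat. You might then pay to pursue a regulatory explanation with the causal SNP still sitting in your existing reads.

Regard the segment as unresolved, and settle its sequence first. Look at allele fractions along both copies. A haploid should show essentially one base per site, so mixtures well above those in unique DNA are suspicious, especially if one base matches the counterpart. Medaka with the matching model is worth a run, though its record on this problem is slight and bacterial. Most other callers are likely to echo Clair3.

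The deciding check is to collect and count reads that continue well into chromosome-specific sequence, ideally on both sides. If misplacement is responsible, their mixtures should vanish, whereas persistent ones suggest extra copies or a mixed culture. Make a consensus for each copy from those reads and search it afresh for candidates.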